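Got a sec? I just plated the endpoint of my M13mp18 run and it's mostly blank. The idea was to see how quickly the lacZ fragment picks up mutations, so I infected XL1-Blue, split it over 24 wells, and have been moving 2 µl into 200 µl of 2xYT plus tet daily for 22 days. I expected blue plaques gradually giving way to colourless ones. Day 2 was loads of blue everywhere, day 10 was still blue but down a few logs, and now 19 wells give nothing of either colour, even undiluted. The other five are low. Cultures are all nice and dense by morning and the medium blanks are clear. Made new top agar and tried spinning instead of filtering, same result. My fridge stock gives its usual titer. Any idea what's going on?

It looks like the phage has been dying out of your wells, probably for lack of fresh hosts. In established infections, M13 copy number and output fall and phage-free daughters arise, so cured or resistant cells can take over while cultures stay dense. Tet keeps the F′ without guaranteeing the phage or working pili. Long spells in stationary phase also limit reinfection. Defective phage taking over is the other candidate. Ordinary lacZ mutants would still give colourless plaques, and your controls clear the assay.

To check, streak a few blank wells, PCR colonies for an M13 gene (avoid lac), and spot stock phage on lawns of them. PCR-negative colonies have lost the phage, and the spots tell you whether they're also resistant. Positive ones suggest defective or low-output phage.

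For the rerun, transfer only phage. Add about 10^5 PFU to 200 µl of fresh log-phase XL1-Blue, grow for five to six hours at 37 °C, then spin and heat the supernatant at 65 °C for 15 minutes to kill remaining cells. Dilute that for the next round, spot-titer regularly, and keep each plate in the fridge. Any saved day 2 supernatants can seed it.

If you'd rather keep transferring whole culture, about 1% uninfected cells daily can sustain new infections. Combine 196 µl medium, 2 µl culture and 2 µl of a 1:100 diluted XL1-Blue overnight grown from frozen stock, and check that titers hold.

Score colourless plaques as a fraction of the total, and replate and sequence some, since deletions can spread by selection. If you want an actual mutation rate, use a fluctuation test with many short, independent growths from tiny inocula.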